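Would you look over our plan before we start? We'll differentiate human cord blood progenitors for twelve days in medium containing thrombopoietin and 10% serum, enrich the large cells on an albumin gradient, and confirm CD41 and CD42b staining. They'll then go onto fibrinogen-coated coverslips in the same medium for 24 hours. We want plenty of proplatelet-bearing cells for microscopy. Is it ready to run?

Most people would first ask whether the large cells really are megakaryocytes, but your two markers will answer that.

What catches my attention is that the recipe for building the cells is also the recipe for finishing them. Growth signals keep the cell cycle turning, and can thereby delay any last step that needs it to stop.

In mouse megakaryocytes, maturation takes repeated endomitotic cycles, whereas proplatelets appear almost only in G1. Taking serum away straight after enrichment can make more of them form proplatelets within a day, apparently by arresting them there. Mouse marrow cells can respond even without their usual hirudin. Your final day in serum might likewise cost you usable cells, and you could wrongly blame the donor.

That is only a suspicion. The mouse findings vary among labs, and the benefit hasn't been established in human cells, so I'd build a check into your first three independent preparations.

Leave the twelve days of maturation alone. Divide the enriched cells, keeping half in complete medium. Give the rest a gentle serum-free wash and put them immediately into warm base medium without serum, matching thrombopoietin, coating and density. Follow both for 24 hours, counting live cells and those with beaded, tubulin-rich extensions. If withdrawal gives more proplatelet-bearing cells in absolute terms, use it, but retain serum coverslips for shape measurements, since starved mouse cells make smaller, more numerous tips.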